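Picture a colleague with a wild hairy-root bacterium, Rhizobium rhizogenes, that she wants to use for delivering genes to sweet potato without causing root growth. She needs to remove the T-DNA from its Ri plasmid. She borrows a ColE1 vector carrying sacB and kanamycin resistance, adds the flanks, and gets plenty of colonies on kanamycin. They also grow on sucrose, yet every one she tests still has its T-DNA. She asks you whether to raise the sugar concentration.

A quick reading would call those colonies integrants and blame sacB, when they may never have carried the vector. Plate untransformed cells on kanamycin and run junction PCR. If there are no true integrants, harsher counterselection has nothing to work on. A suicide vector that serves one strain well can give no crossovers in another.

So what should she build? She needs a donor that stays around, such as a borderless pVS1 plasmid. Of course, resistance then tells her nothing about recombination, and that is why she uses two colors. Green sfGFP goes between the 1 kb arms with spectinomycin resistance, the pair bracketed by FRT sites. Red eforRed goes on the backbone with sacB.

She selects transformants and gives them a night in liquid without antibiotics, so that the plasmid can be lost. Then she plates on minimal medium with spectinomycin and 10% sucrose. Remember what she wants: green without red. PCR from beyond both arms confirms replacement, and Flp removes the markers, leaving one scar.

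Experience with this design is limited, so she should try it on a small scale first.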